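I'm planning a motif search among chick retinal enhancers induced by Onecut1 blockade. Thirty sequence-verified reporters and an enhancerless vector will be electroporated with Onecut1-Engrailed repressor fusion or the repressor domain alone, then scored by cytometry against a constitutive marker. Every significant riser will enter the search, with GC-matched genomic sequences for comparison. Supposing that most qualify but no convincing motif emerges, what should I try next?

Base composition often derails motif searches, but you have matched for it.

I would revisit how sequences get into the set. When membership depends only on rising after a treatment, anything that raises signals across the board admits members with nothing special in common. These dilute whatever the real responders share.

Your fusion could admit many such passengers, leaving you to conclude wrongly that the responsive enhancers lack a common motif. It can boost even unrelated retinal enhancers about 2- to 4-fold over the repressor alone, while an enhancerless vector barely registers. General differentiation may be responsible, though that isn't established, and not every enhancer rises.

Before changing algorithms, rebuild the set against a measured background. Better still, include the necessary control from the start: a bipolar-cell enhancer, plus other unrelated ones if possible, in your backbone and with countable signal. Assay these beside the candidates with both effectors, using roughly four retinas per condition in two experiments. Then repeat the search using only significant risers whose fold changes clearly surpass the references' both times, and label those that merely match the references as unresolved.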